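When does a band or peak belong to just one substance?

Biochemists follow attachment of the protein LC3B to lipid by the appearance of a faster gel band. A soluble intermediate can run there too, inflating the apparent yield unless the membranes are first spun down.

Antibody fragments purified from bovine plasma can leave a sizing column as one symmetrical peak that also contains cow antibody light chains. A high-resolution gel exposes them. In each case, unlike molecules behave alike in the one test used.

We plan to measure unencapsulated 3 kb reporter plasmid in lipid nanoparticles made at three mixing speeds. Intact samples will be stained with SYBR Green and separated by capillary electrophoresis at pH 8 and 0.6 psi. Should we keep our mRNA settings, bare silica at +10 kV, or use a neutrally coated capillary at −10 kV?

The first option trusts a position to identify a substance in a new mixture, where a fellow traveller would add to its signal unnoticed. Free plasmid corresponds to lipid-bound LC3B, and the stained particles to the intermediate. At +10 kV they do overlap, although free mRNA resolves. Integrating the supposed DNA peak would overstate free plasmid and could favour the wrong mixing speed.

Take the second option. Unlike the protein examples, this needs no additional technique, because changing the run separates the pair. Coat the capillary with a one-minute dynamic neutral rinse to suppress electroosmotic flow, then apply −10 kV and 0.6 psi. With 30 cm to the detector, expect free DNA at about 2–3 minutes and particles at 4–7.5. Confirm the early peak by spiking with plasmid, and quantify it against matrix-matched standards.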